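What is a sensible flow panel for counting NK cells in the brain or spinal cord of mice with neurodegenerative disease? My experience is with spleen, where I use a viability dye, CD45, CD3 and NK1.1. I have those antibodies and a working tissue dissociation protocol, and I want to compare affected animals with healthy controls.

Add CX3CR1, F4/80, CD11b, NKp46, CD49b and CD49a, and identify myeloid cells before interpreting NK1.1.

Divide live cells into microglia (CD45-intermediate CX3CR1+), macrophages (CD45-high CX3CR1+) and possible lymphocytes (CD45-high CX3CR1−). Look for F4/80 throughout the CD45-high cells to catch remaining myeloid events. CD11b alone is no reason for exclusion, as mature NK cells have it. Judge NK1.1 against each group's background, then count nonmyeloid CD3−NK1.1+NKp46+CD49b+ cells, using CD49a to tell apart type 1 innate lymphoid cells.

Your spleen panel falls short because microglia and F4/80+ cells can be NK1.1-positive in diseased tissue. Microglial induction of the encoding gene, Klrb1c, points to actual expression, so blocking and isotype controls will not protect you. The gate can swell specifically in sick animals even when lymphoid numbers are unchanged.

This rests on limited work in SOD1-G93A cord, and other results are mixed. Test it in your model by backgating your usual population onto CD45 versus CX3CR1, and confirm any NK increase with NKp46 in sections.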